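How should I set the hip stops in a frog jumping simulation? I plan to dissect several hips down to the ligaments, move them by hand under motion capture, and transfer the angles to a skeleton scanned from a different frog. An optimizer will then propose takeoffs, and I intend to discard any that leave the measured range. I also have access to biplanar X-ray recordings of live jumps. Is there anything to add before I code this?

Your limits and your skeleton come from different frogs, so every comparison depends on transferring a pelvic reference frame between specimens. Identical axis definitions do not guarantee that the transfer is accurate.

There is a reason to check. In one fire salamander at least, ordinary walking reads roughly 20° further into hip extension than pooled ligament-only hips from other individuals allow, so your rule would discard its normal stride. Nobody has established whether that is real motion or a measurement offset. Living motion in other animals reportedly tends to stay within cadaver ranges, and your frogs may well do so too.

1. Pool several hips, after screening for leftover muscle and sparse sampling. A single restricted hip can inflate the apparent variation, so do not use the unscreened spread as a tolerance.
2. Compare each takeoff with both cadaver endpoints, and plot all three rotations together. Similar totals can hide shifted endpoints, and separate axes can hide combinations that fall outside.
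3. Have the code save takeoffs that overshoot by around 20° and mark them as unconfirmed. Leave the limits and your dissection-rig torques as they are for now.
4. Give a colleague the existing scans. Ask them to redo, independently, the pelvic registration and any X-ray alignment for the disputed pose and the nearest cadaver pose. The disagreement between the original and repeated angles estimates your repeat error.
5. If the overshoot disappears or is within that error, hold it against neither the takeoff nor the limit.
6. If it remains, try comparing the takeoff with poses across whole jumps in your live recordings.

Code the cadaver boundary as a trigger for review, and discard a takeoff only when bones interpenetrate, the joint disarticulates, or the gap from the pooled, screened range is far larger than 20°.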